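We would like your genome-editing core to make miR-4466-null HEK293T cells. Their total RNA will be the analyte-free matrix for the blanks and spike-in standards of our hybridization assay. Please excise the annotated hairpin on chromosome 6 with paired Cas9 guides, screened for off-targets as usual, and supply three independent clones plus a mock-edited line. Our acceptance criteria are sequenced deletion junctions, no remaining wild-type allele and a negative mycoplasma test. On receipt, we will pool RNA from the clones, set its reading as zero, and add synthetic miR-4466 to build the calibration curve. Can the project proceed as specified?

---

Deleting a microRNA's only annotated hairpin should normally remove the mature product. HEK293T has an irregular chromosome count, but requiring no remaining wild-type allele covers that. Off-target edits and clonal quirks matter little for a pooled RNA matrix. I expect the editing itself to work.

Yet every editing criterion concerns DNA, whereas the intended use requires that the RNA contain nothing the probe reads as analyte. If a perfect deletion left the signal unchanged, where would it come from? Mature miR-4466 is only about eighteen nucleotides long and consists almost entirely of G and C. Human ribosomal RNA expansion segments and precursor spacers are full of similar runs. They are transcribed heavily from hundreds of repeats on the acrocentric chromosomes, and their processing and decay yield short fragments. Some of what is called miR-4466 could therefore be ribosomal material, or close enough in sequence to bind the same probe, and a chromosome 6 deletion would leave all of it intact. Published results are mixed, however, on whether ribosomal repeats actually contribute to the signal for such microRNAs.

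I cannot confirm an exact sequence match here, but hybridization would not need one. Such GC-rich duplexes can remain stable with partial pairing, and total RNA is mostly ribosomal. Against that background, the annotated hairpin may contribute very little. I think persistent signal is more likely than a true blank. Independent clones would all share it, and defining their pooled reading as zero would hide it, biasing sample values downward and misrepresenting the detection limit.

I would not proceed on the assumption that these clones will be analyte-free. I would put the editing on hold and build the curve in a surrogate matrix, such as a defined synthetic carrier RNA. Confirm that this carrier reads the same as buffer, and check by standard addition to parental HEK293T RNA that the two matrices give the same response slope.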